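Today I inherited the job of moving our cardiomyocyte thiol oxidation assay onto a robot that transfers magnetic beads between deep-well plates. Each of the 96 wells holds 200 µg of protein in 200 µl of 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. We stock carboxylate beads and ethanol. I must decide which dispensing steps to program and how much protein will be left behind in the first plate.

Protein stays in the first plate when it fails to attach to beads, or when the robot leaves beads behind. Attachment in this chemistry, called SP3, seems to come from denatured protein aggregating as ethanol weakens its detergent coating. If I judged by the negative charges on beads and protein, or by native solubility, I would overestimate the loss severalfold. I should plan on leaving roughly a tenth or less.

That means I need no neutralization step. The wells can stay at the pH chosen to protect their thiols, and the N-ethylmaleimide can stay too.

Once the DNA is sheared, I will program 40 µl of beads at 50 µg/µl, five minutes of mixing, 400 µl of absolute ethanol and five more minutes of mixing. Bead collection and two 80% ethanol washes will precede digestion.

I have no evidence for this particular robot, so I will run leftover liquid from a few wells on a gel beside known fractions of the input. If far more than 10–20% remains, I will examine background staining, ethanol delivery, bead amount and shearing before I question the pH.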